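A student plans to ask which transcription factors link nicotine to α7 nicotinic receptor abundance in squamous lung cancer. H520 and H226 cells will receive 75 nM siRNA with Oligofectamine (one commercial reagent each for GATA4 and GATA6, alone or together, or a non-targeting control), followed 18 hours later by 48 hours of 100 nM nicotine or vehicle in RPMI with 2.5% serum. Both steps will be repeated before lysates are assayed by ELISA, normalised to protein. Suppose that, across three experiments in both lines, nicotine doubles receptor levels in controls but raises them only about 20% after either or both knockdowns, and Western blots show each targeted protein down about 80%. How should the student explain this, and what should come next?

I would first ask whether the ELISA measures what you think it does. The format works best on soluble antigens with well-validated antibodies, and assumes consistent extraction and specific recognition. The α7 receptor is a scarce membrane protein, its antibodies often cross-react, and human cells can express the related CHRFAM7A product. However, constant background would shrink the fold changes. To create your pattern, a cross-reacting protein would itself have to respond to nicotine and both knockdowns. That is less likely than a real α7 change, although the assay cannot establish that these are functional surface receptors.

The knockdown relies on cells that express the targets, take up siRNA and tolerate it. Your blots support the first two, and the repeat transfection helps sustain depletion. With one reagent per gene, off-target effects remain possible, but two different reagents would have to suppress the same response while the control did not. A more relevant possibility is that depleting one GATA factor also lowers the other, through sequence similarity or cross-regulation. That would change whether both are needed, and probing each single knockdown for both proteins will settle it.

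The best explanation is that GATA4 and GATA6 both support nicotine-induced α7 accumulation, with knockdown removing about 80% of the fractional increase. The lack of an additional effect from double knockdown fits a shared pathway, but does not prove cooperation, because little response remains to lose. The residual rise could reflect remaining GATA protein or nicotine acting on receptor assembly and stability.

Next, confirm with independent siRNAs or resistant rescue constructs, and check that vehicle baselines are comparable. Measure CHRNA7 mRNA with primers that exclude CHRFAM7A, and verify the protein signal using CHRNA7 depletion or α-bungarotoxin binding. Then use promoter ChIP and a reporter with mutated candidate binding sites to test whether the regulation is direct.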